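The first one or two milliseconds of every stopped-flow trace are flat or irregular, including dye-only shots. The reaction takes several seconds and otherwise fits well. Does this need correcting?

No, this is normal and needs no correction. The first millisecond or two usually captures the end of the flow and the jolt of stopping. During flow, the cell is continually refilled with freshly mixed solution, so the signal is flat, and the stop can add a brief wobble. Seeing it with dye alone confirms that it comes from the instrument.

For routine fitting:

- Start the fit just after the disturbance, at about 5 ms, and use the same cutoff for every trace.
- Let the amplitude and offset float. A small shift in time zero does not change an exponential's rate constant.
- Record for at least five to seven half-lives so that the endpoint is well defined.

Even with a half-life of one second, you lose less than 0.4% of the amplitude in those 5 ms. A dead-time measurement only becomes worthwhile if you move to reactions lasting tens of milliseconds or less. For now, state the cutoff in your methods and carry on.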